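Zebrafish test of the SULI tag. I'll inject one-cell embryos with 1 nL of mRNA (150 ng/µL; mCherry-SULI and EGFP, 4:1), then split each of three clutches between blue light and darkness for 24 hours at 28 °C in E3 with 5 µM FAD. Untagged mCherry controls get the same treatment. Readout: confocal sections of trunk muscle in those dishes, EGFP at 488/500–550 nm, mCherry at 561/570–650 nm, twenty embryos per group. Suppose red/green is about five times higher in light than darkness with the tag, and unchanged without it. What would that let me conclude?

I could conclude that SULI makes mCherry levels light-dependent in embryonic zebrafish trunk muscle, with about five times more in blue light than in darkness at 24 hours. That fits stabilisation of the tagged protein by light.

FAD does fluoresce in the EGFP channel, so could it distort the denominator? At 5 µM it is a weak emitter beside expressed EGFP, and confocal sections within muscle reject most light from the bath. The untagged embryos also share the medium and illumination, so any background change large enough to shift red/green fivefold would have shifted theirs too. Their steady ratio, with EGFP correcting for injection dose and siblings split between conditions, ties the effect to the tag.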